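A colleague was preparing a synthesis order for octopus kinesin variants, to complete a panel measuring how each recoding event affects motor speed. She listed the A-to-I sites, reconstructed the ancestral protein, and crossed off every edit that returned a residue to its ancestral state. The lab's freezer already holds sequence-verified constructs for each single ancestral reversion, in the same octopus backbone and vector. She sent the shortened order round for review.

The order can go ahead. Crossing off restorative sites causes trouble when it amounts to a verdict that they merely compensate for a lost G. Their history shows that G was tolerated, which beneficial editing also requires. An evolutionary test therefore includes them, sets a lower bound on the sites that would favour G if editability were useless, and compares the implied substitutions with those observed. Coleoid replacement rates remain disputed between labs, and such a test needs checking under different species sets and definitions of ancestral editing.

Here the restorative variants are already in the freezer. Her filter prevents duplicate purchases, and every recoding event still reaches the assay. No site has been judged unimportant because of its ancestry.

She should match each crossed-off edit to its tube, order the remainder, and prepare fresh protein from old and new constructs together, so that preparation batch is not confused with variant class. She can then measure each variant's speed alongside the unedited motor, exactly as planned.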